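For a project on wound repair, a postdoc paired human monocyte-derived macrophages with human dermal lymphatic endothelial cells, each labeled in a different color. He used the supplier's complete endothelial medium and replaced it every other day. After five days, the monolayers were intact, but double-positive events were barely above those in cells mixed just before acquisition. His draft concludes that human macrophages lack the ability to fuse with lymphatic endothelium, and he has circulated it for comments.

Regular feeding with complete medium is the standard way to care for endothelial cells, but it may suppress the very event he wants to detect. Rodent macrophages and lymphatic endothelial cells seldom fuse in abundant serum, and removing it can raise the double-positive fraction severalfold or more. Whether human cells or complete endothelial media behave likewise is not established. He needs to check that before claiming an inability to fuse.

He should plate matched wells densely enough for contact and let them settle overnight with serum. After three washes in DPBS without calcium or magnesium, one set should receive low-glucose DMEM plus 1% fatty-acid-free, low-endotoxin bovine serum albumin, with neither serum nor endothelial supplements. The others should receive his original medium or DMEM with 10% FBS. He should sample parallel wells daily through day five, calculating 100 × double-positive cells / all endothelial-labeled cells among live singlets.

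Primary cells may tolerate starvation poorly, so he also needs starved monocultures to track viability. Any increase counts as fusion only if microscopy shows multiple intact nuclei in a cytoplasm filled with both labels, because engulfed debris can give the same flow signal.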